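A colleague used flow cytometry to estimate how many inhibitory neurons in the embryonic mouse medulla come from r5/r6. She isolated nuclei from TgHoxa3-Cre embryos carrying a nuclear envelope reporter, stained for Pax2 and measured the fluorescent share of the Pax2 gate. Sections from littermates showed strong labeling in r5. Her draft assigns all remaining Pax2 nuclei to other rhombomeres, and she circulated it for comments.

The negative gate may contain r6 descendants, because TgHoxa3-Cre omits caudal r6. Strong r5 labeling cannot expose that regional gap. She should repeat the measurement with MafB-Cre, which covers both segments, and Egr2-Cre, which marks r3 and r5, keeping the reporter and dissection constant. The MafB-Cre fraction minus the TgHoxa3-Cre fraction approximates caudal r6. With r3 tissue excluded, TgHoxa3-Cre minus Egr2-Cre approximates rostral r6. These limits are not firmly established, so she should confirm coverage in embryo sections and check for mosaic or late recombination before assigning any nuclei elsewhere.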